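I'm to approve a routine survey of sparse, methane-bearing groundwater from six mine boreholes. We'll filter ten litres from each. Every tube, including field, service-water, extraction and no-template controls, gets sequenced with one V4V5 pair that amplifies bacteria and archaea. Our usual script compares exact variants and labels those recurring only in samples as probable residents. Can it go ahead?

One screen will be vouching for two domains, and a narrow screen passes whatever it can't see. I think of the cattle mycoplasma whose divergent second gene copy escapes reference primers, making mutants look normal. In groundwater, the equivalent is a methanogen from the extraction process being accepted as native because contaminant lists mainly cover bacteria.

That requires the contamination check to see less than the survey does. Here it doesn't. Our check is the controls themselves, read with the same primers as the samples, so any archaeal variant that we can amplify from water can also be amplified from a blank. The label "probable" fits that evidence. I'll approve the plan as written.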